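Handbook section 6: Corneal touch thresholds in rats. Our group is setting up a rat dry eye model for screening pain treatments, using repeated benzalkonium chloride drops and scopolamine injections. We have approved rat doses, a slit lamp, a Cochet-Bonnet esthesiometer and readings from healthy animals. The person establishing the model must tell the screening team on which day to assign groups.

1. Run a pilot for at least three weeks before choosing a day. Guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine are nearly numb around day 10 but hypersensitive by day 21. A one-week baseline could therefore capture the opposite of the intended state. That evidence is thin, and rats may differ.
2. Include pre-induction readings and saline controls, so that normal sensitivity is defined throughout.
3. Arrange veterinary checks and humane endpoints first, because ulcers can progress.
4. Test serially, for example twice weekly. Observe blinking and eyelid opening before contact disturbs them. Then reduce the filament from 60 mm by 5 mm until two of three touches evoke blinking. Longer means more sensitive.
5. Add slit-lamp, staining and tear measurements, since injury can explain a weak response.
6. Continue dosing through any numbness, welfare permitting. It need not mean permanent denervation.
7. Choose a day when edema and ulcers have mostly cleared, dryness persists and sensitivity exceeds control values. If none qualifies, the model is not ready.
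8. Maintain induction and concurrent vehicle controls during screening, because thresholds may keep changing.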